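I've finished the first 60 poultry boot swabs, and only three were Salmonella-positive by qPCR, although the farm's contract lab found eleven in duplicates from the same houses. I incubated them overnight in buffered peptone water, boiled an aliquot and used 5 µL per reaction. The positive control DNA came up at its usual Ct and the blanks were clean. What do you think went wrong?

Most likely, litter inhibitors survived boiling, which your clean control DNA wouldn't reveal. I'd check in this order:

1. Test for inhibition by rerunning the missed samples neat and diluted 1:10, with and without spiked control DNA. A spike delayed over two cycles that recovers on dilution confirms it. Switch to an inhibitor-removal extraction and include an internal control.
2. If spikes behave, competing flora probably kept Salmonella too scarce. Use 225 mL of peptone water for 18 hours at 37°C, then transfer 0.1 mL into 10 mL of RVS broth for 24 hours at 41.5°C. Wash the pellet before extraction.
3. Duplicate swabs can differ, though rarely this lopsidedly. If disagreement persists, swap enrichments with the contract lab.

Once it's fixed, retest all 57 negatives.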